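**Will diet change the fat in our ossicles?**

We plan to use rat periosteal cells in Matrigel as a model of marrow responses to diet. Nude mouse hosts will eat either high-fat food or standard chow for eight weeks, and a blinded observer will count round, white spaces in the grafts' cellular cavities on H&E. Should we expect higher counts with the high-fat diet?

**Best answer**

Your observer will be recognising cells by contour, which lets unrelated objects inflate a count. Pollen counters suffer this when stained blobs, probably expelled cytoplasm, register as viable grains.

Your equivalent is a clear vacuole, probably residual gel, which can mimic fat even at eight weeks. Both groups could score well without any adipocytes, so similar counts wouldn't show that marrow fat ignores diet.

Before predicting a difference, stain for perilipin, and use Oil Red O on tissue frozen at harvest, with a fat control for each. Compare only perilipin-rimmed spaces supported by lipid staining. Also establish that the cavities hold blood precursors and megakaryocytes, and not merely inflammatory cells, before calling them marrow.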